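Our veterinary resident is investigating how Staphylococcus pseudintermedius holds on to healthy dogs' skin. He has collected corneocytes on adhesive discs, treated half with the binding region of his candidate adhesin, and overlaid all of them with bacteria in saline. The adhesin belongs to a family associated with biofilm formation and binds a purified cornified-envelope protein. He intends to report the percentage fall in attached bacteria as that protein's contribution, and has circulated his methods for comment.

Repeat the assay with another adhesin's domain that recognises the same envelope protein, and measure clumping alongside attachment. Pick one with no tendency to aggregate. Given its family, his present reagent may self-associate, even in saline with no zinc supplement. Bacteria could dock onto the coating itself, making an important ligand appear to contribute little or nothing.

Allocate discs from each of three or more dogs to buffer, the replacement domain, the original and a nonbinding relative. Begin with all proteins at 6 µM for 40 minutes at room temperature. After washing, allow one hour at 37 °C with bacteria lacking redundant adhesins, and include an adhesin-negative control. Read at least ten corneocytes per condition blind, noting the clumped fraction and calculating 100 × treated mean / buffer mean dog by dog.

Specific inhibition by the replacement points to shared ligands, though not to one protein's exact contribution. Fresh aggregates with undiminished counts suggest bridging, whereas no change in either warrants checking activity and dose. Bridging is only a proposed explanation, so he should see whether a surface coated with his domain selectively catches bacteria carrying the adhesin.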